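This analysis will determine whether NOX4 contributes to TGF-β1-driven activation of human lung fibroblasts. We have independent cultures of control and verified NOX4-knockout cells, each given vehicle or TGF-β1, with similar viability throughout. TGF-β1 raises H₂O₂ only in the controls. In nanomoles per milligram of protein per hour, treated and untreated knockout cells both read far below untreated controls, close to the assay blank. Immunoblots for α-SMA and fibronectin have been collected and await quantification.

A flat peroxide response can come about in two ways: production has collapsed, or another oxidase is holding it high. The second can occur in NOX4 knockouts when NOX1 sustains an elevated baseline, with its own expression steady and the common subunit p22phox increased. That situation calls for partner measurements and transient NOX1 silencing before any preserved phenotype is interpreted.

Here the absolute rates are already known, and knockout output is near blank under both conditions. No replacement source is maintaining the measured H₂O₂, so the standard analysis applies.

We will normalise each marker to total protein, log-transform the values and fit a model containing genotype, treatment and their interaction, with culture batch as a block. The interaction will estimate how much NOX4 loss changes induction. Weaker induction will be read as a contribution from NOX4. Preserved induction will be reported as activation despite suppressed H₂O₂ output.

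Reports of compensation are mixed and vary with cell type, so anyone reusing this plan should first check absolute output in their own system.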